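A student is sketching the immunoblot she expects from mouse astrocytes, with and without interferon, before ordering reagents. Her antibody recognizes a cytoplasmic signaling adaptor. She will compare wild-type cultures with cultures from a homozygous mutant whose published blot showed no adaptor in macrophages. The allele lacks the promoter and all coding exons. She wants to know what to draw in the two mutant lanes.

A specific band requires protein, protein requires message, and message requires coding DNA. When a mutation merely weakens a splice site, that DNA survives, so a different cell type may assemble usable message and show a band despite a published blank. Here the coding exons themselves are gone. No difference in astrocyte splicing, and no response to interferon, can restore them. She should therefore draw both mutant lanes blank at the adaptor's position and use these cultures as her negative control in the ordinary way, with a loading control alongside.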